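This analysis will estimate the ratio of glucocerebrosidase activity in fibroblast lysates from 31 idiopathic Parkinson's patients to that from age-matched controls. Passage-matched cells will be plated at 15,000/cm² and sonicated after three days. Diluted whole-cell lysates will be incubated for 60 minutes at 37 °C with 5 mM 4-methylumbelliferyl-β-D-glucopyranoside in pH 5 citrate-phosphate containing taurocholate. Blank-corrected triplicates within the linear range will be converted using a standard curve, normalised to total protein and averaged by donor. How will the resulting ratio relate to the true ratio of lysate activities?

Substrate supply is the first thing to size up. A 100 µL reaction at 5 mM holds 500 nmol, while a few micrograms of lysate, at roughly 100 to 500 nmol/mg/hour, will use about 0.5 to 2 nmol. Depletion is under 1%, and you are already confining readings to the linear range. Incomplete saturation scales both groups alike unless their substrate affinities differ.

Non-lysosomal β-glucosidase can also cleave this substrate, which would pull the ratio towards one. However, acid pH and taurocholate strongly favour the lysosomal enzyme, which dominates in fibroblasts. Even a 5% shared background would only move a true ratio of 0.70 to about 0.72.

Lysosome content could differ between groups, and 20% more lysosomes might give about 20% more activity per milligram. That would be a real difference in lysate activity, which is what you are estimating. It would matter only if you went on to claim a selective defect in this enzyme, and matched passage, density and harvest time limit differences caused by culture.

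Your ratio should therefore track the true ratio of lysate activities per unit protein, with no material systematic bias. Variation between donors will be the main uncertainty, and the plan can stand as written.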